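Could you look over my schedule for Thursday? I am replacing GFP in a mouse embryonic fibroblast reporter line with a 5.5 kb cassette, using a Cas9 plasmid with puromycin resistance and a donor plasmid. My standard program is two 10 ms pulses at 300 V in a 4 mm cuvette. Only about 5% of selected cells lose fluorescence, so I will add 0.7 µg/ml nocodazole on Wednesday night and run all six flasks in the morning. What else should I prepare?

Prepare a gentler program, because 300 V is likely to kill most of your cells once they have spent the night arrested.

1. Add the drug 15 hours before harvest, and avoid running longer.
2. Suspend two million cells in 250 µl Opti-MEM with 20 µg ethanol-washed plasmid, taken from a stock near 2 µg/µl.
3. Start at 250 V, with your two pulses 10 seconds apart. Pilot 225 and 300 V alongside it before committing six flasks.
4. On the following day, divide each live count by that of arrested, unpulsed cells seeded identically. Keep whichever setting leaves the most living transfectants.

I would also leave some flasks untreated, since overnight exposure barely raises knock-in. Pulse those at 300 V with 7 µl of 2.5 mg/ml nocodazole in the 250 µl, plate without drug, and refeed 15–18 hours later. This may roughly quadruple apparent knock-in, but reports from other labs are mixed, so include a cuvette with 7 µl DMSO.

Around day ten, sequence PCR products from both junctions, because deletions can also extinguish GFP.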